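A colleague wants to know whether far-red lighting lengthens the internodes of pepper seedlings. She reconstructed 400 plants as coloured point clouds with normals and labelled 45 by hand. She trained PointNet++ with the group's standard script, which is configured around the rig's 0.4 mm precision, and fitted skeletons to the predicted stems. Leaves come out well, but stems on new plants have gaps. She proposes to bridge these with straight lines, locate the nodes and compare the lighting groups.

Retrain before bridging anything, because missing stem can hide a node and merge two internodes. The first setting to question is coordinate jitter. Noise matched to the rig leaves each training plant almost identical between epochs, which probably lets the network memorise positions. Noise of about 4-11% of plant height can add roughly 15 points of stem F1 to a badly overfitted model.

She should scale each plant to unit height and calculate normals first. Every time a training cloud loads, each coordinate should receive independent Gaussian noise, with clipping switched off. Colours, normals, labels and evaluation clouds stay as they are.

I recommend standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, with several seeds each. The larger settings will turn the peppers into blurs, which is no reason to drop them. She should go higher if validation stem F1 is still improving, then choose from the plateau.

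Evidence for the gain is narrow, so she should confirm it on untouched plants. She can then fit skeletons to the original coordinates and check some internodes with a ruler.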